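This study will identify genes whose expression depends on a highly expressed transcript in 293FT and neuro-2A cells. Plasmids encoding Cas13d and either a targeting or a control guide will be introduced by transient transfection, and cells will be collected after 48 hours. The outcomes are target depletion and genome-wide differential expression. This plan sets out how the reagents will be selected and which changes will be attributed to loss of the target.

Default enzyme. The primary analysis will use hfCas13d. Under these conditions, DjCas13d typically changes hundreds of genes beyond an abundant target, while hfCas13d changes far fewer and achieves generally comparable depletion. Neither rRNA integrity nor constant enzyme protein will count as evidence of specificity, because both can accompany widespread disturbance. A marginal knockdown advantage will not determine the choice.

Local verification. Published comparisons do not all agree, so both enzymes will be assessed in each cell line. Each will receive an identical targeting spacer and, separately, a non-targeting spacer, joined to its own direct repeat. Every condition will have a minimum of three replicates and will express mCherry from a separate, untargeted gene. The knockdown required for the biological question will be fixed beforehand.

Calculations. At 48 hours, qPCR knockdown will be calculated as 1 − 2^(−ΔΔCt). Reporter loss will be calculated as one minus the ratio of targeting-guide to control-guide fluorescence. Both quantities will use the control for the same enzyme, so that baseline differences between constructs are not counted as effects of targeting.

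Selection rule. We will retain hfCas13d if it reaches the required knockdown and its reporter loss does not exceed that of DjCas13d. Failing this, both enzymes will undergo RNA-seq against their own controls, with matched depth and significance thresholds. The number and size of changes outside the target will be considered alongside knockdown.

Attribution. An unchanged reporter will not be described as proof of specificity, as its sensitivity for endogenous targets has yet to be established. Principal hits will be retested by RNA interference or CRISPR interference whichever enzyme is selected, with added priority if mCherry declines.

Final decision. DjCas13d will replace hfCas13d only where our sequencing comparison favours it, and the main conclusions will rest on the independently confirmed genes.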